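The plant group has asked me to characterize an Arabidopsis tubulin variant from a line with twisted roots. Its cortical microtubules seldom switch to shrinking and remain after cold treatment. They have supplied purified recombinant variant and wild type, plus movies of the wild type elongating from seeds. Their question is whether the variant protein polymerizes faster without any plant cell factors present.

I should run the variant alone through a dilution series that starts in the wild-type working range and ends well beneath it, perhaps tenfold lower. Its stability in plants hints that simply matching concentrations could fill the chamber with free polymer. I'll confirm the wild-type range in our buffer, since numbers from yeast need not transfer.

If some dilutions give measurable extensions, I'll record several and fit speed as v = kC − b, with C the tubulin concentration. Wild type may not grow at any of them, in which case I'll compare the slopes k, which reflect apparent on-rates. I won't choose loadings from b/k, because that extrapolated critical concentration can lie far below usable growth.

If I find no usable concentration, I'll turn to equal parts variant and wild type, compared with wild type at matching totals. Half of my highest total must be too little for wild type to grow, which I'll test in a separate chamber. Support for mixing is thin and comes from yeast, so I'll need independent repeats, and those rates would describe only the mixture.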